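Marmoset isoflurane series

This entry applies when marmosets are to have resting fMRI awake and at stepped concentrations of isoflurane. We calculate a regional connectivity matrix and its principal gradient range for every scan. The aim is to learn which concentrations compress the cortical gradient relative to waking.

Most people would run BrainSpace's defaults and stop. In coarsely parcellated macaques, cosine kernels or denser graphs flag more anaesthetic conditions, so check marmosets too.

1. Choose the primary pipeline beforehand, to prevent cherry-picking.
2. Run normalized angle at 10%, 50% and 90% density, and cosine at 10%, because null results may depend on these.
3. Try alpha 0.1 and 0.9 besides 0.5, since its unimportance in macaques may not transfer.
4. Divide differences by scan-to-scan standard deviation, because significance alone cannot rank sensitivity.
5. Report every run, so readers see any disagreement.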